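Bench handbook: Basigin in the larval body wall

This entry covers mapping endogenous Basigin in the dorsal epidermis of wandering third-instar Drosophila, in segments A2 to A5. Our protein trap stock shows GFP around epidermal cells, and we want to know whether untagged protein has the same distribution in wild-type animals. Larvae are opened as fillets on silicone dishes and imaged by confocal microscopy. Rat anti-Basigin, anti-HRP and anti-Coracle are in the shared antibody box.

1. **Put the primary on before any fixative.** Cover each fresh fillet with rat anti-Basigin for 15 minutes at room temperature, initially at 1:100 in saline. Omit detergent so that membranes stay intact. Tissue fixed beforehand can show no epidermal signal even though its neurons and neuromuscular junctions stain well. Epitope masking is a possible but unproven explanation.

2. Give three PBS rinses of 3 minutes each to remove unbound antibody.

3. Transfer straight into 4% paraformaldehyde and shake gently for 18 minutes at room temperature. This preserves the labeled tissue.

4. Wash, permeabilize and block with Tween-20 buffers, because this antibody reportedly needs Tween-20 rather than Triton X-100. Begin at 0.3%, which has not been optimized. The detergent change cannot substitute for step 1.

5. Counterstain with anti-HRP to trace dendrites and anti-Coracle to locate septate junctions and sites of dendrite enclosure.

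6. Add secondaries, wash and mount. Keep these solutions free of Triton too, for the reason in step 4.

7. Image parallel fixed-first and no-primary fillets at the same settings, to reveal the effect of order and the background. Adjust the dilution by looking at the epidermis, since bright synapses do not show that epidermal detection worked. Look for cell borders and some dendrite stretches that overlap Coracle.

8. Compare the pattern with independent GFP traps, since antibodies can cluster live proteins and tags can misplace them. Signal on a dendrite may come from either cell. Tagged Basigin expressed only in epidermis also follows dendrites, supporting an epidermal share, and epidermal knockdown would further test specificity.

This procedure detects accessible surface protein and misses intracellular pools. Its support is qualitative and limited to one antibody, so try both orders and both detergents with any other. Ordinary fixation remains adequate for purely neuronal or neuromuscular work.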